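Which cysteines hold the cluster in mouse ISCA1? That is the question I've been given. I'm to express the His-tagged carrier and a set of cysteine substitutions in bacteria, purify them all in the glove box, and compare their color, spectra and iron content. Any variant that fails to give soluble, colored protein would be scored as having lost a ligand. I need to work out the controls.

My scoring fails if the wild type itself won't stay soluble, and mouse His-ISCA1 can precipitate during anaerobic purification. In air it can be isolated with nearly one transferable [2Fe–2S] cluster per dimer. An empty eluate from the box therefore can't identify a ligand.

Before making variants, I'll process two halves of a wild-type pellet, one aerobically and one anaerobically, with everything else held constant. Published loading and transfer results conflict between labs, so I'll measure iron, sulfide and ferredoxin loading myself. The transfer test can go in the box either way.

Spectra come ahead of recovery, particularly here, because air can relocate a cluster to other cysteines, as it does in yeast Fep1. Differing spectra mean anaerobic purification. Equivalent spectra mean taking the route with more soluble holoprotein. Success in air alone means checking cluster type independently by whole-cell Mössbauer spectroscopy.

I'll then purify the variants beside wild type under the chosen conditions, retry failures in the other atmosphere, and leave any that remain insoluble unscored.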